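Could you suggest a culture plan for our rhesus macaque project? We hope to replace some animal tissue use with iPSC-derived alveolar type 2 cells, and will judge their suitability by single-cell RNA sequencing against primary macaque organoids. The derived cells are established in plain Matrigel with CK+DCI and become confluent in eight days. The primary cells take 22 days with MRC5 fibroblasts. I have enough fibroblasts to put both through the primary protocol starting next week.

That quick comparison could make a useful replacement look unsuitable. In human iPSC-derived type 2 cells, MRC5 feeders can depress SFTPC and produce a KRT17-positive transitional subset within a week. Keep your derived cells feeder-free. Start the primary cocultures first, plate the derived cells fourteen days later, and capture both on day 22 at similar confluence, using CK+DCI throughout. Disclose the unequal feeders and durations. The evidence rests on one human line and may not transfer to macaques, so compare SFTPC and KRT17 after a pilot week with and without fibroblasts.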